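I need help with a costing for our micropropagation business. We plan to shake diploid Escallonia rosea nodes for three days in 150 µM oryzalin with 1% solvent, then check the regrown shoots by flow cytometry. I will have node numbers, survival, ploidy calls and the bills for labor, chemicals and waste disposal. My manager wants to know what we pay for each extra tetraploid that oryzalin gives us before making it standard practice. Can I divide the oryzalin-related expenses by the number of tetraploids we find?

Your denominator should be the tetraploids you gain over running the same procedure without oryzalin. In one accession of E. rosea, shaking with solvent alone is known to leave a few tetraploid and mixoploid shoots. If yours does likewise, dividing by the total will make the drug look cheaper than it is, and could put a respectable price on a treatment that adds nothing.

1. Build a solvent-only group into the run. This is the essential change. Draw nodes from one stock, allocate them by lottery to several jars per group, and give all of them 1% solvent, three days of shaking and the same regrowth conditions. The source of drug-free polyploids remains unsettled, but this group covers the stock, regrowth and handling alike.

2. Start generously, since many shaken nodes may die. You want about 60 control survivors.

3. Test one shoot from each survivor in both groups. Keep mixoploids in their own column.

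4. Subtract the control tetraploid proportion from the treated one and obtain a 95% confidence interval. Newcombe's method suits small counts. Sixty wholly diploid controls would suggest a background below 5%, which would hardly alter a high yield. Do not substitute a borrowed correction, as no general rate is established.

5. For the budget, repeat the subtraction using tetraploids per node started, so that deaths are included. Call these yields T for treated and C for control. Then calculate:

Cost per extra tetraploid = added cost of oryzalin per node started ÷ (T − C)

6. Put the confidence limits of T − C through the same formula. If that interval includes zero, you cannot set an upper limit on the cost.

Keep any tetraploids that prove stable, from either group. Make oryzalin standard if it gives a clear excess at an acceptable price. Otherwise, tell your manager that its benefit is unresolved, and pilot ten weeks on solid medium with 5 µM trifluralin and 0.04% acetone, alongside its own acetone-only group.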